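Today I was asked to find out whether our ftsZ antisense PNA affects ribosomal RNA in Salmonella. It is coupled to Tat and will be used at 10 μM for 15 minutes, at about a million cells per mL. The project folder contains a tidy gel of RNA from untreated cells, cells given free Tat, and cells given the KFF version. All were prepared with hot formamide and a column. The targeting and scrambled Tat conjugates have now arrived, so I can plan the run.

That gel lacks the sample I most need, which is cells exposed to intact Tat-PNA. With those cells, hot formamide can give a pronounced shift in 23S and 16S bands that survives the column. Free Tat and KFF conjugates can look perfectly normal. If I trusted them, I could mistake an extraction artifact for ribosome damage.

I will therefore set up untreated, targeting, scrambled and free peptide cultures, each large enough to split into two portions of about five million cells. One portion gets formamide lysis and the other gets lysozyme. Both go through the same cleanup, so any difference belongs to lysis.

For the lysozyme portions, I will stop treatment with RNAprotect Bacteria, wait 10 minutes, and spin at about 21,000 × g for 20 minutes at 4°C. The pellets go into TE, pH 8.0, with 0.5 mg/mL lysozyme for five minutes at room temperature, with three brief vortexes. For 100 μL of lysate, I add 350 μL of RLT and then 675 μL of absolute ethanol, giving 60%, before loading miRNeasy columns. I will avoid substitutions, since TRIzol can lose long RNAs and cleanup at 35% ethanol loses short ones.

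Next I will run 80 ng per lane on 6% polyacrylamide with 7 M urea and stain with SYBR Gold. Treated and untreated rRNA should line up. If both Tat conjugates shift the bands only after formamide, I will blame the extraction and use lysozyme for the whole project. A smear under 100 nucleotides would not alone prove degradation, as conjugates can produce one of unknown identity.

The evidence for this artifact is narrow and its mechanism is untested, so my own gel must tell me its direction and size.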